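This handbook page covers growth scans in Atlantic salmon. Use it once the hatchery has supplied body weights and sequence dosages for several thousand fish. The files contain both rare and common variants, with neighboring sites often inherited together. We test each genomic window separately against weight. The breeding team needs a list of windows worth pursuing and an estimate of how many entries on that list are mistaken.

We select windows by comparison with knockoffs, which are control genotypes built without looking at the trait. Always validate the generator and score as a pair. With marginal p-values, hidden Markov model knockoffs can overshoot the target false discovery rate q, even at 50 states and for common variants. The likely reason is that real null windows borrow more signal from causal neighbors than their controls do. This does not establish a failure with joint scores such as lasso coefficients.

1. Cluster variants in tight linkage, because their effects cannot reliably be told apart.
2. Build knockoffs by sequential regression. Fit each dosage to correlated neighbors outside its cluster and any knockoffs they already have, then add permuted residuals. This directly models the correlations we need.
3. Make five sets jointly. Doing so stabilizes the list and cuts the minimum number of discoveries from 1/q to 1/(5q).
4. Apply one test to all sets and record −log10(p). Include ancestry principal components, because knockoffs do not remove differences between stocks.
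5. Subtract the median of each window's five lower scores from its highest. Among windows where this margin reaches t, let R be real wins and K be knockoff wins. Retain real wins at the lowest t satisfying (1 + K)/(5 × max(1, R)) ≤ q. The ratio estimates the false share.
6. Substitute a knockoff into pairs of variants from different clusters. Their correlation should persist, or the controls are too easy to beat.
7. Run hundreds of simulated weight traits with realistic, known causal effects on our genotypes. Average the share of selections without a causal variant, entering zero for empty lists. Try several distance tolerances to distinguish near misses. Permuted weights are no substitute, since they contain no signal to borrow.
8. Quote q times the list length only if calibration passes. Otherwise, give breeders the simulated rate, since there is no universal correction.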